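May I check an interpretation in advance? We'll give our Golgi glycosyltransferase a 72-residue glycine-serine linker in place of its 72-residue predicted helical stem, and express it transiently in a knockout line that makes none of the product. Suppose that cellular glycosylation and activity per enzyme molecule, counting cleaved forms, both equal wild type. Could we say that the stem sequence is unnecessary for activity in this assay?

A reviewer's first thought would be that another enzyme supplies the product, but your line makes none.

You have a single drastic variant, a design that often misleads because it disturbs more than the feature under study. Turning a helix into a flexible chain changes reach even at the same residue count. Such a linker can lose activity that one half its size keeps, making the sequence appear necessary. That is why a shortfall calls for a series of lengths, judged by its best member.

But this mistake needs a defect to misattribute, and your supposed outcome has none. The native sequence would be gone and the enzyme fully active. No failure at another length could undo that observation.

So yes, one complete rescue is enough. With that result you would need no further linkers, and could report that the native stem sequence is not required for activity under these expression conditions.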